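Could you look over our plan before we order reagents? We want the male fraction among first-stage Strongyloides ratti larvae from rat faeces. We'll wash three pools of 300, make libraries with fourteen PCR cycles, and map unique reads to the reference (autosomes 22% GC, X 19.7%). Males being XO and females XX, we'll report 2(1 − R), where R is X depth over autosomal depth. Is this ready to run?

Your formula treats two kinds of sequence as equally likely to reach the final count. When a method picks up one less efficiently, its share shrinks, and collecting more data only sharpens the wrong figure. Histologists meet this in mixed malaria infections, where one species' probe can miss cells, possibly because of RNA folding, and so flatter the other species.

Your undercounted party would be the X, and the formula credits every missing X read to males. Amplified libraries from all-female S. ratti can give R of about 0.68, probably because PCR penalises a chromosome just two points lower in GC. You would report 64% males from a tube containing none.

So add a female baseline before you start. Not every lab sees the same thing, which is why you should check it rather than borrow 0.68. Infective larvae are all XX and will serve. Make replicate libraries from them with your pools' DNA input, polymerase, fourteen cycles, platform and filters. Call their ratio b and use 2(1 − R/b). Carry the replicate spread into your answer, because a 5% error in b can move it by ten percentage points.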